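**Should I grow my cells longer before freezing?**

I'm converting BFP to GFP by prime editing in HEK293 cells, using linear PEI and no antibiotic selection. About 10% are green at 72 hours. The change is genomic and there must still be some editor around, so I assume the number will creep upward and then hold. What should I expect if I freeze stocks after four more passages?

**Best answer**

Edited cells tend to be those that took the heaviest dose of transfection mix. That probably makes them die or pause while lightly dosed cells keep dividing, so expect your percentage to go down. Missing one division would leave 0.1/(0.1 + 0.9 × 2), or roughly 5%, without a single edit reverting.

This isn't widely documented, so track your flask every third day and label your stocks with the settled value. Check silencing too, by culturing with and without selection for the reporter's marker.

A drop doesn't establish that the edit hurts growth. Sort both colors, allow recovery, and follow half-and-half mixtures of green with blue and green with untransfected cells for twelve days. Unchanging proportions point back to the transfection.

For richer stocks, switch to a gentler reagent, though you may still lose some. Alternatively, integrate the guide and an editor-P2A-puromycin resistance cassette with piggyBac and maintain selection. Choose CAG to drive it, because integrated CMV versions can edit badly. If few cells are green after a week, test editor expression before redesigning your guide.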